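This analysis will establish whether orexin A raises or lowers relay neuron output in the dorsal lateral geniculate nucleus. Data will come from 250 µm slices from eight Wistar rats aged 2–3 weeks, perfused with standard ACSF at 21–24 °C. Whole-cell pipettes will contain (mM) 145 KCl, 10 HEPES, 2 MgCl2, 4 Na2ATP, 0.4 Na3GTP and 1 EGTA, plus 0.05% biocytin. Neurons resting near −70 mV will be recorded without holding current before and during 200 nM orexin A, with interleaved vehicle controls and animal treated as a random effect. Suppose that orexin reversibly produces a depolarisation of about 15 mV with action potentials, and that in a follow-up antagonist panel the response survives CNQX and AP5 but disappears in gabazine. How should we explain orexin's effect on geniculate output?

Let's put the pharmacology on the board first. The response survives CNQX and AP5, so it doesn't need ionotropic glutamate transmission. It disappears in gabazine, so it does need GABA-A receptors. Our simplest pathway is that orexin increases GABA release, from local interneurons or reticular inputs retained in the slice, and this opens chloride channels on the relay cell.

Why would that cause firing? We have 145 mM KCl plus 2 mM MgCl2 in the pipette, giving 149 mM chloride, against roughly 130–135 mM in standard ACSF. That puts the chloride reversal potential near 0 mV. At −70 mV we have imposed about 70 mV of driving force for chloride to leave, easily enough to give a 15 mV depolarisation and spikes. An unpatched neighbour keeps its chloride low, with a reversal potential of roughly −70 to −80 mV, so the same input would shunt or hyperpolarise it.

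Could GABA be naturally excitatory in rats this young? We would need its reversal potential to lie well above rest, but by two to three weeks it is generally inhibitory in relay cells. We might also get rebound bursts as inhibition primes T-type calcium channels. Those require sufficient hyperpolarisation followed by release, so they could alter the firing pattern, but they don't make this depolarisation evidence of natural excitation.

Our likeliest explanation is therefore that orexin recruits GABA-A inhibition and would lower relay output, particularly tonic firing, while our pipette solution makes the response look excitatory. To establish the direction, we should record with chloride undisturbed, using cell-attached or gramicidin perforated patches, and drive some background firing so that a decrease is visible. A potassium gluconate internal with roughly 5–10 mM chloride is a practical alternative. We would expect hyperpolarisation or shunting with fewer evoked spikes, prevented by gabazine.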